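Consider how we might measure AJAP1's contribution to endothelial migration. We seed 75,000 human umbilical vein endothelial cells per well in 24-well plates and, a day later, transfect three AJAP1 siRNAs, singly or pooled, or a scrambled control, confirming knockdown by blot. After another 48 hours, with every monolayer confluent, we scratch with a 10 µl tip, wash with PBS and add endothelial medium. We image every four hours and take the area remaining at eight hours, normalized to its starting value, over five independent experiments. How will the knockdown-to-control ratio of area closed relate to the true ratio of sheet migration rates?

A scratch closes as the sheets on either side advance into it. While the gap remains open, the area covered is the wound length multiplied by the distance the two edges have travelled. With comparable starting widths, the fraction closed, which is one minus our normalized remaining area, is therefore proportional to mean sheet speed.

Cells can also be added by division or lost by death, so we should consider whether an effect of AJAP1 on either could pass for a change in migration. These cells take roughly a day or more to double, and they start from a confluent, largely contact-inhibited state. Those released at the wound edge generally need longer than eight hours to re-enter the cycle and divide. Even a sizeable effect on proliferation would change cell numbers by only a few percent during our measurement, and most of those cells would lie well behind the edge. Poor growth or survival during the preceding 48 hours would matter if it left a sparse sheet, but every monolayer is confluent when we scratch, which also argues against substantial ongoing death.

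We can therefore expect the knockdown-to-control ratio of area closed to match the true ratio of sheet migration rates closely, within experimental scatter. If knockdown wells close 1.3 times as much area, their sheets have advanced about 1.3 times as fast over those eight hours.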